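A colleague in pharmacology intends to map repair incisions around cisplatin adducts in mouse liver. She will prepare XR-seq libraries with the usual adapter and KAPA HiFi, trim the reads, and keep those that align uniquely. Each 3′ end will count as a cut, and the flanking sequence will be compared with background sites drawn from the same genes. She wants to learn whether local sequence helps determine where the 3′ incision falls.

The plan needs a check before read ends are called cuts. In human XR-seq for cyclobutane pyrimidine dimers, short reads are followed in the genome by the 3′ adapter's first three bases far more frequently than chance predicts. Plants and yeast, specifically Arabidopsis and yeast libraries, show this more faintly. PCR mispriming probably makes those insert bases look like adapter, so that trimming removes them. Unique alignment offers no defense, because the remainder still aligns. It isn't established that cisplatin libraries are affected, so she should let her own data decide.

1. Start from alignments that have not been filtered by flanking sequence, and separate them by read length.

2. Note the first three bases of the 3′ adapter as they appear in an untrimmed read.

3. Extract the reference sequence beyond each 3′ end. For minus-strand reads, take it from the lower-coordinate side and reverse-complement it.

4. For each length, calculate the fraction of reads with the adapter triplet immediately past the end. Calculate the same fraction several bases farther downstream.

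5. Compare the two fractions. Similar values support using the ends normally, and she can stop here. A sharp spike right at the end among short reads signals the problem.

6. If there is a spike, use the remedy from dimer libraries and discard every read whose next three reference bases match, at all lengths. A size cutoff is a poor substitute, since affected and genuine fragments can overlap in length.

7. Remove background sites by the same criterion. The filter takes out chance matches too, so an untouched background would make the triplet seem disfavored.

8. Examine the short reads and motifs again. In human dimer data the improvement is large but leaves extra matches to the adapter's first two bases, so similar leftovers here deserve suspicion. Keep the rule at three bases, as two sacrifices many more reads for little return.

She should proceed with her original analysis if the frequencies agree, and with filtered reads and background if the spike appears.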